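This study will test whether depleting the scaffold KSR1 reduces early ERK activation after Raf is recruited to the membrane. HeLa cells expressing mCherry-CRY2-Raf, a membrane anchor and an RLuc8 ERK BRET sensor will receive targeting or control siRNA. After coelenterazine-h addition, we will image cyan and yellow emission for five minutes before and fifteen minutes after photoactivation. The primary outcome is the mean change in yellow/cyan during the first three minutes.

The primary analysis will use recordings stimulated with one narrowband 490 nm pulse of about 100 ms. We will avoid CRY2's absorption peak because light near 440 nm can reduce donor emission and elevate the ratio for up to two minutes, which covers most of our outcome window. This false response would appear in both groups and could make ERK activation seem partly independent of KSR1.

Irradiance will start at 55 µW/cm² and be fixed at the lowest level giving reliable mCherry translocation. Fields will be selected by red fluorescence only.

Because these settings have had limited validation, every session will include sensor-expressing cells without CRY2, given substrate and the same pulse. A session will qualify only if their ratio remains within baseline variation. Unilluminated cells will not satisfy this requirement. If a session fails, we will check the filter and dose and repeat it.

For qualifying sessions, we will subtract background, normalize each cell's ratio to baseline, and compare groups using independent transfections as replicates. Both raw channels will be reported alongside the illuminated control.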